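Loading cells to capacity with antibody-coated nanobeads

When cells with abundant surface antigen are incubated once with antibody-coated nanobeads, binding can level off at a third to a half of the attainable load, with about 95% of the beads still unbound. Anyone who reads that plateau as capacity then underestimates it, however well the curve fits. The plateau rises with bead dose, and a plateau that depends on dose is not capacity.

One possible explanation is that only a minority of beads bind well, and these run out first. Alternatively, crowding may slow binding so sharply that it only appears finished. Either way, leftover beads do not prove that the cells are full.

To maximise loading, incubate in repeated rounds. Suspend 10^6 cells in 100 µL of PBS with 5% BSA and 16 µg of beads. Incubate for 30 minutes at 4 °C, mixing every 10 minutes. Pellet, resuspend and repeat, adding 48 µg of beads in round two and 16 µg in each later round, until loading stops rising. Loading can double or triple and level off by round three, at five times the beads and three times the incubation time. Effects on viability, function and separation aren't established, nor is any advantage over one incubation matched for total dose and time.

One workable way to count bound beads is to dilute to 10 mL, wash twice at 300 × g for 10 minutes, and assay iron against standards containing 1–9 µg of beads and two million blood mononuclear cells. Run antigen-negative cells alongside, because background binding accumulates and pelleted aggregates also count as signal.

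The shortfall and the recipe hold for 150 nm X-Zell HMX beads against CD3 on human T cells and CD14 on monocytes. Another bead product or mixing method might well change the size of the gap and the rounds needed. With a similar system, include an extra round and a higher dose by default whenever capacity matters, since they cost only a few tubes.

To learn whether fresh beads are necessary, split a sample at its plateau. Measure one part immediately. Pellet the other two, resuspend one in its own supernatant and one in fresh beads at the original concentration, and incubate for 30 minutes. Specific gain only with fresh beads indicates depletion, while equal gains point to time or handling.

One incubation is right for separations with adequate recovery and purity, for initial binding rates, and for measuring what a one-step protocol delivers. If you need capacity or maximal loading, accept the first plateau only when both fresh beads and a doubled dose add nothing. Otherwise, repeat rounds until loading is flat.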